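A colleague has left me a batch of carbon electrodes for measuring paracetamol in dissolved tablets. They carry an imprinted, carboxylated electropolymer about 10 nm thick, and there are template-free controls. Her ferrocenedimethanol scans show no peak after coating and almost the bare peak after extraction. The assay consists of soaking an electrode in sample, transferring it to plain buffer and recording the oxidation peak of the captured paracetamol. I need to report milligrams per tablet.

A hurried verdict would wrongly reject this batch because the ferrocenedimethanol current came back. That recovery matters when binding is inferred from a drop in a dissolved probe's current. A very thin film can cease to obstruct the probe after extraction, leaving rebinding invisible, and for an anionic film I would then try ferricyanide. My signal, however, comes from oxidizing the captured paracetamol itself. It requires no barrier to a separate probe, so I can proceed with the assay as written.

First, I will scan extracted electrodes in clean buffer to confirm that leftover template gives no appreciable peak. Any residue would inflate the result.

Next, I will weigh and powder several tablets, dissolve a weighed portion in a known volume, filter it and dilute it into the assay buffer. I will make standards at the same pH, because the oxidation potential depends on it.

I will then soak a fresh electrode in each standard or sample, holding time and stirring constant. Each gets the same brief rinse and an immediate scan in plain buffer, since variable delays would let different amounts escape. I will run replicates and measure baseline-corrected peak heights.

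After that, I will fit peak height against concentration over the linear range. The sample concentration is (peak − intercept)/slope, and anything above the range gets diluted and measured again.

Alongside these, I will run the template-free electrodes to gauge nonspecific uptake, an excipient blank to look for overlapping peaks, and spiked tablet solutions to check recovery. If the matrix changes the slope, I will use standard additions.

Finally, I will multiply the concentration in mg/mL by the dilution factor and the original volume in mL, then by the mean tablet mass divided by the mass of powder taken. That gives milligrams per tablet, which I will report with the replicate spread.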